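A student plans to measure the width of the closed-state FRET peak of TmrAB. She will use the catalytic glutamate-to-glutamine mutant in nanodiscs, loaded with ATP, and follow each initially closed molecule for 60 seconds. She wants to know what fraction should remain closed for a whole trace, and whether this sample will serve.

Treat reopening as a random event with a constant rate k. The fraction of initially closed molecules that have not yet opened at time t is S = exp(−kt). Since k = ln(2)/h, where h is the closed half-life,

S = 2^(−t/h).

What matters is therefore the length of the trace relative to the half-life. Trouble arises when the mutation fails to make h long. That happens in tethered bovine MRP1 in detergent at room temperature, where mutant and wild type both average about 30 seconds closed. An uncharacterized transporter would accordingly need its occupancy and dwell time compared with those of untrapped wild type.

Here, however, the sample is mutant TmrAB in nanodiscs, whose closed half-life is about 24 minutes. For a one-minute trace,

S = 2^(−1/24) ≈ 0.97.

Only about 3% of the molecules should open while she watches. She should use the mutant as planned, end each trace at bleaching or at the occasional opening, and calculate the peak width from the closed frames.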